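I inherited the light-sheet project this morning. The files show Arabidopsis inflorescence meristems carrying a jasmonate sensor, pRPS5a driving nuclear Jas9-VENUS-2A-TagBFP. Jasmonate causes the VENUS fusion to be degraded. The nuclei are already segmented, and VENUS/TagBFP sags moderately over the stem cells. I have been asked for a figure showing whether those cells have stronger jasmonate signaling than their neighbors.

What would I see if jasmonate did nothing? Probably a sag in the same place. This promoter and fluorophore pair gives a lower central ratio with no degron at all. The cause isn't established, so I can't assume that using Jas9 or a light sheet removes it.

I need nuclear pRPS5a-driven VENUS-2A-TagBFP plants, checked for meristem expression and imaged alongside the sensor on our instrument. I'll take R = VENUS/TagBFP in the outer layer and align by center and primordia. Scaling each control to its peripheral median, then averaging across plants in bins finer than the stem-cell domain, gives me B(x).

The figure will show B(x) next to C − R/B(x), with one constant C above all ratios. I should label that correction as unvalidated, since it assumes equal multiplicative bias in both lines.

The verdict comes from each plant's uncorrected center/periphery ratio. I'll divide the sensor mean by the control mean and bootstrap plants from both. Unless that falls convincingly below one, I won't claim stronger signaling. I'll also check that jasmonate lowers only the sensor's ratio.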